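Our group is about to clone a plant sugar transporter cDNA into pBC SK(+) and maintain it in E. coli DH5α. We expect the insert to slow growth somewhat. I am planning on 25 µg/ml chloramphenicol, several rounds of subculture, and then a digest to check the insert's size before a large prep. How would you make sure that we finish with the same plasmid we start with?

I would begin with less chloramphenicol and measure the vector fragment as carefully as the insert.

In E. coli, pSU and pSW constructs carrying paired oriTs or certain trwB mutations can gain 1.3 kb of host IS10 upstream of cat at 25–40 µg/ml. It happens in DH5α, the drug drives its accumulation, and the insert stays the right size throughout. Selecting at 10 µg/ml helps keep those plasmids stable. Those inserts are all conjugation components, and it is unsettled whether the effect extends to other cat vectors or to growth-slowing inserts like yours. For your plasmid, the low dose is therefore a starting point, backed by a check.

1. Use 10 µg/ml for the transformation plates and all subsequent cultures. Plate untransformed DH5α on the same batch to make sure that it fails to grow.
2. Keep some of the original vector and the earliest miniprep of each clone. The vector is a useful reference because a clone could change before its first prep.
3. Choose a digest that separates the cDNA from the backbone, and work out both sizes from your map.
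4. Screen several clones beside the cut vector. Look for a backbone about 1.3 kb too large, including a faint extra band above the normal one.
5. Sequence the cDNA as usual, and freeze a clone in which both parts are correct.
6. Repeat the digest after subculturing and on the large prep. Check any later transporter variants individually, since closely related constructs can differ in susceptibility.
7. If the backbone grows, sequence upstream of cat before attributing it to IS10. If the element is there, try regrowing from an unaffected stock at the low dose first.

Pour the first plates at 10 µg/ml, and scale up a clone whose insert and backbone both match your map.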